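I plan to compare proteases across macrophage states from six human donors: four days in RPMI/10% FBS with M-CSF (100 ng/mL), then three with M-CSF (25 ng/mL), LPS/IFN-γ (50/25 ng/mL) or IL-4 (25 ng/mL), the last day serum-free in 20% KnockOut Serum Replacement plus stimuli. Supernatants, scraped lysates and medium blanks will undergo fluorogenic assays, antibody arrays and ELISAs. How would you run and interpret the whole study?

A macrophage protease can remain in lysosomes, stay on the membrane or be secreted. Anything secreted before the final medium change is discarded, so supernatants represent only the last 24 hours. Scraping avoids trypsin and retains cell-associated enzymes, provided detergent solubilises the membranes.

Secreted enzyme may remain a zymogen or bind TIMPs or cystatins. Antibodies can detect these forms while substrates remain uncleaved, so disagreement between abundance and activity is informative.

The enzyme also enters albumin-rich serum replacement, which can add background or bind substrates. This medium is shared across states and covered by blanks, so it is unlikely to reverse rankings unless signals approach background. Dilution series and enzyme spikes will reveal suppression.

The study can proceed as designed. Each donor's cells should be split across all three states, checked for polarisation and viability, and washed before both the serum-free day and lysis. Clarified supernatants and cold lysates should be frozen in aliquots, omitting protease inhibitors from activity samples. Blank-subtracted initial rates should be measured at the appropriate pH with class-selective inhibitor controls, and array hits confirmed by ELISA. Results should be normalised to cell number or DNA, compared within donors, and interpreted separately as secreted abundance, cell-associated abundance and net activity under assay conditions.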